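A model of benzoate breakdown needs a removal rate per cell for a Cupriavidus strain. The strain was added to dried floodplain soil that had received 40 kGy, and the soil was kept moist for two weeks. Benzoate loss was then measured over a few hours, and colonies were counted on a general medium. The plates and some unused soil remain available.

Start with what produces each measurement. The total count is N = I + S, where I is the inoculant and S represents descendants of irradiation survivors. The dose cannot establish that S is zero, because resistant cells can persist in dry soil and multiply during two moist weeks.

Biological removal is R = qI + rS, where q and r are the respective rates per colony-forming unit. The obvious quotient is therefore R/N = (qI + rS)/(I + S), an average across both populations that need not equal q.

To find I, test each colony type by strain-specific PCR and calculate I = fN, with f the confirmed share of colonies. To look for S, incubate unused soil without inoculant under matching conditions, plate it through day 14 and keep the plates a week or more.

If those plates stay blank and f is one, use q = R/N, with both quantities per gram of dry soil. Otherwise, even R/(fN) may overstate q, because survivors may consume benzoate too. In that case, autoclave the soil, retest it and repeat the measurement before fitting the model.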